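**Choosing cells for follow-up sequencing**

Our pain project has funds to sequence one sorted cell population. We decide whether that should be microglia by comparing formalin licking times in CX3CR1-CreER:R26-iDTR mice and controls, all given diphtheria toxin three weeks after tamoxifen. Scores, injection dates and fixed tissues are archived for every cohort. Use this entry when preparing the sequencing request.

1. Base the choice on cohorts given formalin and scored three days after their final toxin dose. Dorsal root ganglion macrophages are killed despite the tamoxifen gap, but rebound by then, ahead of microglia.
2. Repeat day-1 cohorts, because their combined losses could send you after the wrong cells.
3. Stain the scored animals, since this timing is thinly supported and macrophage loss can also reduce only formalin's second phase. Require depleted spinal microglia with control-level macrophage counts in ganglia and paw skin.
4. Request microglial sequencing if licking falls in verified cohorts, remembering that brain microglia could be responsible.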